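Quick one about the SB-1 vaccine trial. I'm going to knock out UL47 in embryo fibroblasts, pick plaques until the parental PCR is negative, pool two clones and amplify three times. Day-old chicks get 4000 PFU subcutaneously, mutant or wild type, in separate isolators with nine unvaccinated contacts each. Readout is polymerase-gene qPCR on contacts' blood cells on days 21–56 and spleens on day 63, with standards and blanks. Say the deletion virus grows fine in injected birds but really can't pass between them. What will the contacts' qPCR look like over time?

Let's follow the virus from bird to bird. Injected chicks become infected, virus reaches their feather follicles, and contacts normally acquire it by inhaling dander. If the deletion breaks that chain, the mutant never establishes infection in the contacts, so we have no replicating genomes to measure.

Could a trace of wild type spoil that? SB-1 is cell-associated, so a picked plaque can carry parental virus, and our polymerase assay would detect either genotype. But we have picked repeatedly until the parental PCR is negative. A contaminant would have to survive those picks, escape detection, and then expand enough in culture and in birds to be shed effectively. Three amplifications offer some opportunity, but the mutant grows well, so we have little reason to expect a large wild-type advantage before transmission. That makes this an unlikely outcome, and checking the final stock with the parental PCR is easy.

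We might also wonder about mutant DNA in the dust, since a virus that cannot transmit may still shed genomes. However, we are sampling blood cells and spleen. Inhaled, noninfectious material won't produce sustained loads there, and a little contamination during bleeding would give only scattered signals near the detection limit. Separate isolators make spread from the wild-type group unlikely too.

So we expect a flat line for the mutant's nine contacts, with blood undetectable or at assay background from day 21 through day 56 and spleens negative on day 63. Wild-type contacts should begin turning positive at roughly three to five weeks, with most or all positive by the later bleeds and in the spleen. Injected birds should be positive in both groups. If a mutant contact did become persistently positive, we would genotype its virus across UL47 before calling that mutant transmission.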